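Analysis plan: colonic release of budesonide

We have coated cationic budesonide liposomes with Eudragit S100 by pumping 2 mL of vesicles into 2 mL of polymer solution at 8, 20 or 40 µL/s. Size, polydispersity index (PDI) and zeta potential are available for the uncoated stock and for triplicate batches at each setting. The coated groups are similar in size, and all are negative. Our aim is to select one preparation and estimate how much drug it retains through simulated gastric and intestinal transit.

The conventional analysis would find no difference among pump settings, pool the batches and proceed to release testing. However, these additions last 250, 100 and 50 seconds, and all may cause similar aggregation. The first vesicles probably turn negative as they take up polymer, then bind positive vesicles still arriving. Our retention estimate could therefore describe clusters. We will settle the preparation first.

1. We will compare each batch's size and PDI with the uncoated stock. Negative zeta potential will count only as evidence of adsorption, since clusters can be negative too.

2. We will prepare replicates at 20 µL/s, at 250 µL/s and by one quick injection. This is the decisive comparison, because rapid delivery should let the vesicles reverse charge almost together. Addition time equals volume divided by rate, so 250 µL/s takes 8 seconds.

3. In every arm, liposomes at 5 mM lipid will enter an equal volume of 2.5 mg/mL S100 in 100 mM phosphate, pH 8, stirred on ice at 1000 rpm for 30 minutes.

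4. We will select the rate that reproducibly gives the lowest size and PDI. We will declare rate unimportant only if even the injection offers no improvement. Support for rapid addition is limited to one bench formulation, so we assume no particular gain or optimum.

5. If aggregation remains, we will separately try faster stirring, more dilute liposomes and greater vesicle charge. We will also test S100 at 1.5 and 3.5 mg/mL with everything else fixed. A shortage of polymer causes aggregation, but extra polymer does not always help.

6. We will examine the selected preparation by electron microscopy, because a low PDI can conceal some clusters.

7. We will then measure drug retention in independent batches of that preparation, reporting addition time alongside the release curves.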